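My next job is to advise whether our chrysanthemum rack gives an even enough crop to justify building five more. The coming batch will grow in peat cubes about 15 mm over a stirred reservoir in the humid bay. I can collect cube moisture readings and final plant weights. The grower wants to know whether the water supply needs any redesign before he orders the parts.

The usual approach would be to approve the rack if mean moisture and mean plant weight look satisfactory, but a good average can hide an uneven crop. Cubes hung like ours can contain under 30% water by volume just after transplanting and over 70% where roots bunch together across the gap, probably by wicking. To advise him, I need to know whether uneven wetting goes with uneven growth.

That depends on linking each plant's weight to its root connection, recorded before harvest disturbs it. I will number the positions, measure gap and cube height, and look under the rack without raising any plants, since lifted roots can cling into new bundles. Each position gets one of three entries: no roots in solution, separate roots, or a continuous wet bundle. I will do this shortly after transplanting, after establishment and just before cutting.

On the first two occasions I will also take spares from every class present, weigh them, oven dry them and weigh them again. Water content in percent is 100 times the loss in grams over the cube volume in cubic centimetres. I expect bundled cubes to be wet, but the separate-root cubes need real readings as well.

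At harvest I will weigh plants individually and compare the classes, looking at both their averages and their scatter. My table will show class frequencies and moisture by days since transplanting, alongside those weights. I should not presume that wetter means either better or worse, and a difference between classes would not by itself prove that water caused it. It would, though, be a good reason to look into the wetting before we copy the design five times.

I will ask the grower to hold the order until harvest, and base my advice on the weights compared class by class.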